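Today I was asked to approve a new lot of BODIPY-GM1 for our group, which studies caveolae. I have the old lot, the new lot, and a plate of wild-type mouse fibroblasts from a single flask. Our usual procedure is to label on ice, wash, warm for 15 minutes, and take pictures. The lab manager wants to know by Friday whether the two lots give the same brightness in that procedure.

Most people would run the usual short labeling side by side, and here that is right. I would distrust it if I were looking for missorting in cells lacking caveolae, since that slow defect calls for 3 hours with 5 µM probe at 37 °C and an hour's chase. Even then I would have to confirm it locally, because reports differ. But all my wells are wild type, and only the lot changes. I will match concentrations and exposure settings, subtract background, and compare the new-to-old intensity ratio with well-to-well variation.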